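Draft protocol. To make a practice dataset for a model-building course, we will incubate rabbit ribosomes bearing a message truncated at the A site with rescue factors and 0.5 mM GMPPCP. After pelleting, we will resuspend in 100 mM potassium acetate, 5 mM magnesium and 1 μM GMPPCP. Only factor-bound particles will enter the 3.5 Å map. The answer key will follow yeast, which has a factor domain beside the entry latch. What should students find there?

Comments. Factor loss during the spin would ordinarily be the concern, but selecting bound particles deals with it. Notice instead that the recipe removes a site's natural occupant and supplies, for a while, a great deal of something chemically similar. Such stand-ins can bind and may outlast a buffer change.

With no message in the latch, its basic and stacking residues are available to GMPPCP. Students might find nothing there, or a small lump, and the mobile domain may be invisible either way. The key could then reward building protein into a nucleotide.

Retention of GMPPCP after pelleting and a nominal 500-fold dilution is only tentatively supported, but it should be tested before the yeast assignment. Add these steps:

1. List GMPPCP at 0.5 mM in the handout.
2. Measure any latch density against a known nucleotide in the map.
3. If it is isolated and of similar size, fit GMPPCP first, even if the GTPase already holds one.
4. Compare other additives and ions, using separate half-maps for refinement and checking.
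5. If the fit survives, enter "consistent with GMPPCP, probably from reconstitution" in the key. If it is ambiguous, enter "leave unmodeled".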